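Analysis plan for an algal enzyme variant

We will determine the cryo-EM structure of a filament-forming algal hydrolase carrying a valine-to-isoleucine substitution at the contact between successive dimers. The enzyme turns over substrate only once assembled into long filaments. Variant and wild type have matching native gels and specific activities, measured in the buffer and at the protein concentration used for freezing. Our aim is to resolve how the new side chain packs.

Filament tracing followed by helical refinement is the customary starting point, and we will use it. An interface variant can pass biochemical checks yet appear as free dimers on grids when those dimers are themselves active, in which case single-particle picking should come first. This hydrolase must polymerize to work, so full activity under our freezing conditions is good evidence of filaments. After routine inspection of the micrographs, we will trace filaments, classify overlapping segments and refine the helical parameters starting from the wild-type values.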